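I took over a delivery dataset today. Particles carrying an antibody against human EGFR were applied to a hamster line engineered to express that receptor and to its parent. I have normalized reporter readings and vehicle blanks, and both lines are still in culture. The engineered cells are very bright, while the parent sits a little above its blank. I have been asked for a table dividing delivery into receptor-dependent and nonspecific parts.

My first impulse is to put the parental value in the nonspecific column, but I only know that those cells lack human EGFR. Our antibody might bind their own. Even cetuximab, which ignores the mouse receptor, seems to recognize the hamster one. A contribution of around a percent would hardly move my receptor-dependent column, yet it could be most of my nonspecific column.

So I need another plate, with vehicle, particles, and particles plus competing free antibody on both lines. I will add the competitor an hour early, keep it there, and raise its concentration until inhibition stops increasing. With blanks removed, I will have unblocked U and blocked B for each line. My table will list B as background, U − B as receptor-dependent delivery, and (U − B)/U as the dependent fraction.

I cannot assume cross-reactivity, because the evidence for it is narrow. I want an isotype antibody to have no effect, and B to approach irrelevant-antibody particles. If the parent is blockable and stains with our antibody, I will write "probably hamster EGFR" pending a knockdown. For now, its signal is only "independent of human EGFR."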